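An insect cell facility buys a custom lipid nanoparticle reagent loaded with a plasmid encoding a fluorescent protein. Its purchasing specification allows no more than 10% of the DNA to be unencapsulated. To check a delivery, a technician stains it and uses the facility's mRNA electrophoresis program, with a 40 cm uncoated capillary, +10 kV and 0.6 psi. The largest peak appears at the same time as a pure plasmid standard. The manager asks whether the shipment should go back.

**Question 1. Why is the matching time insufficient grounds for rejection?**

Dye apparently reaches DNA inside intact particles, and those particles move alongside free plasmid in this program. Even a good shipment could produce that peak. The program's ability to resolve mRNA offers no assurance for DNA.

**Question 2. Which change makes a decision possible?**

The technician must run at reversed polarity with electroosmotic flow suppressed. He rinses with dynamic neutral coating for a minute, refills with dye-containing Tris buffer, and uses −10 kV with 0.6 psi forward pressure. Unpackaged plasmid should appear first, with particles following distinctly later.

**Question 3. What is needed before comparing the result with 10%?**

A plasmid spike should raise the first peak proportionally, and propanol disruption should move signal into it. He measures intact and fully disrupted portions against matrix-matched standards, allows for dilution, and divides free by total concentration, multiplying by 100. The assay is only lightly tested and may count external DNA–lipid complexes, so he verifies recovery, linearity and sensitivity near the limit before disputing the delivery.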